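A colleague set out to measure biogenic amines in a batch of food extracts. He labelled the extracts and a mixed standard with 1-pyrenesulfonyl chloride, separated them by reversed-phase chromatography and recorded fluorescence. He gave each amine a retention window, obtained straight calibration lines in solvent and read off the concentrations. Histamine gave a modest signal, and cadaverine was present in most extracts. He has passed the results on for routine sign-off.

Run histamine by itself and find every peak it produces before signing anything. Putrescine, cadaverine, spermidine and spermine each yield one peak, but completely labelled histamine can yield three, spread widely across the gradient. All show excimer fluorescence and have the same doubly labelled mass, which suggests isomers. One window discards signal and introduces bias if that peak's share changes. A straight calibration line does not rule this out.

The work should be repeated as follows.

1. Label for 15 minutes at 60 °C and about pH 9.6, using a few hundredfold excess of reagent, and quench with proline. Signal drops from pH 10 upward.

2. Use 350 nm excitation and emission near 486 nm to favour products bearing several pyrenes.

3. Compare each individual amine with a reagent blank from start to finish. A genuine peak must increase with concentration and show excimer emission. Histamine's two early peaks are easily mistaken for contaminants. If mass spectrometry is available, look near m/z 640 for the protonated, doubly labelled product. One label fewer means 264 less.

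4. Alter the gradient until cadaverine and the histamine peak just after it have a resolution of at least 1.5. Otherwise, cadaverine may be overstated.

5. Total the confirmed histamine areas in every standard and sample. Even this total may be several times smaller than putrescine's response.

6. Calibrate in both spiked sample and solvent, since matrix can make results severalfold low. Do not rely on 1,7-diaminoheptane as an internal standard to correct this. Where slopes differ, make standard additions before extraction and calculate concentration as intercept divided by slope.

7. Measure recovery with separate spikes, because roughly a third of the histamine may still go unaccounted for.

Support for this peak pattern is narrow, so his own single-amine runs must settle the number and positions.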